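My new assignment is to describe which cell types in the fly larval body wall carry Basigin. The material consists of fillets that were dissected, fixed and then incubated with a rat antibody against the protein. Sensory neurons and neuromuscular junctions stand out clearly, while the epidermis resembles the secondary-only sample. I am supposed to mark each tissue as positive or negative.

What catches my eye is that the fixative reached the tissue before the antibody did. In that order, epidermal Basigin can be invisible despite strong neuronal labeling. Epitope masking is a possible explanation, though nobody has established it. Either way, good synapses cannot justify a minus sign for the epidermis.

I will leave that entry open and reverse the order on fresh preparations. They get primary while still alive, at 1:100 in plain saline for 15 minutes at room temperature, followed by three PBS washes of 3 minutes and an immediate 18-minute fixation in 4% paraformaldehyde. For blocking and secondary staining I will try 0.3% Tween-20, since Triton X-100 reportedly does not suit this antibody. Swapping detergent without changing the order would not be enough.

I will look for outlined epidermal cells, with conventional and no-primary preparations photographed identically. The procedure rests on qualitative observations, and live binding might cluster the protein, so I also want agreement with a GFP protein trap. My table will note that intracellular epidermal Basigin remains untested.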